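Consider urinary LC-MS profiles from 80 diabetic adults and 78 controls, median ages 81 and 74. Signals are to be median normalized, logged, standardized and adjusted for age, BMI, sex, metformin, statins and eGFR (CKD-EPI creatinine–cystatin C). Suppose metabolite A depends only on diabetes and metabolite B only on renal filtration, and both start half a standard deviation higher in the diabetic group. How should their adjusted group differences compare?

Your adjustment removes B's difference only insofar as eGFR captures the filtration difference behind it. Creatinine also reflects muscle mass, and cystatin C responds to adiposity, inflammation and steroids, so the choice of estimate could matter in people this old. However, the combined equation dilutes each marker's bias, and age and BMI absorb some of the rest. As a rough illustration, if adjustment captures 70–80% of the filtration gap, B retains 0.10–0.15 standard deviations. That is below your standard error of at least 0.16. For B to keep most of its difference, eGFR would have to miss most of the gap, which is unlikely.

The other steps also do more than their intended jobs. Median normalization corrects dilution but could transfer a broad shift in urine composition to every feature. Your starting differences are already on the processed scale, though, and nothing suggests such a shift. Logging and standardizing add no group effect themselves. Metformin adjustment matters more, because metformin use largely identifies diabetic participants. That overlap, along with the age gap, widens the uncertainty in the diabetes coefficient. It does not systematically shrink A, which depends only on diabetes, provided some of your patients are not taking metformin.

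You should expect A to stay near half a standard deviation, with a wider confidence interval, while B falls towards zero, possibly leaving a small positive residual. The combined eGFR is a sensible choice. Compare the coefficients themselves, since A could lose significance without losing effect size.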